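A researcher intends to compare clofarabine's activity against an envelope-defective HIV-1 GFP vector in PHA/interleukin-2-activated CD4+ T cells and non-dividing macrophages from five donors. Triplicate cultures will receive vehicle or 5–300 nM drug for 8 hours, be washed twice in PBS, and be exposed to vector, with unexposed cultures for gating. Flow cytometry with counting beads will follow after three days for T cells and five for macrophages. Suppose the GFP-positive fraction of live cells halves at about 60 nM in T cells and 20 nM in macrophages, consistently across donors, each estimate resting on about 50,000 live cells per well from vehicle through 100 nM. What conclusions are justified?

Let's start with what else could halve the green fraction. Clofarabine can kill or arrest dividing T cells, so we might be selecting survivors that were less susceptible to the vector. That would require substantial loss or arrest near 60 nM. Yet we have about 50,000 live cells per well from vehicle through 100 nM, with beads to give absolute counts. Both midpoints lie inside that range, so toxicity is a poor explanation, whatever happens at 300 nM.

Next we ask whether the different harvest days could create the gap. The vector cannot spread, each interval allows GFP to develop, and each cell type is compared with its own vehicle, so timing is unlikely to produce a threefold shift. Macrophages transduce poorly, but even 1% positive would give us about 500 events. The two cell types may activate and retain the drug differently, but that is part of the potency we are measuring after washout.

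We can conclude that an eight-hour pretreatment inhibits single-round vector transduction in both cell types without evident cell loss at the effective doses, and is about three times more potent in macrophages, at roughly 20 versus 60 nM. These values apply to this pretreatment schedule, and they do not tell us whether the mechanism is dNTP depletion, direct inhibition of reverse transcription, or both.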